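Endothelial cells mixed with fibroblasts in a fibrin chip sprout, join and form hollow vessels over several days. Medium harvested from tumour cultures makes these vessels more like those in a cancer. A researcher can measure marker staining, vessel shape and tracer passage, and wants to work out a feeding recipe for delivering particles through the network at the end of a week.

Flow requires connected vessels that stabilise, whereas tumour secretions prolong sprouting and widening. Increasing the dose therefore keeps raising markers even after perfusion starts failing, so staining cannot select it. Instead, choose a fraction that changes shape while dextran still crosses on day seven. Expect about one-third, added from 48 hours, since half is usually excessive. That boundary is approximate, so check lower fractions too. Added VEGF and FGF also encourage growth, and the one-third figure assumes their removal at 24 hours. Start there, but pilot retaining them, because unconditioned networks can perfuse under continued supplementation.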